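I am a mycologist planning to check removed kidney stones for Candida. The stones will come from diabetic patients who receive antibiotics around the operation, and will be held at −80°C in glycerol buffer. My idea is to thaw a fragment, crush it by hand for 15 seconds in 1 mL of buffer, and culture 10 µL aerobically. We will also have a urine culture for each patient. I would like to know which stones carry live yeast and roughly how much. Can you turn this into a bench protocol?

Homogenize each fragment with one 15-second cycle of metal-bead beating in place of the hand crush. Brief grinding leaves roughly one in four beating-positive stones looking negative, and yeast are among the organisms lost. That fraction covers bacteria and yeast together, so do not use it to correct a Candida rate.

1. Transfer the thawed fragment to a metal-bead tube holding 1 mL of sterile 30% glycerol in phosphate-buffered saline. Prepare a tube without stone and treat it identically throughout.
2. Run the single cycle. On a Bead Ruptor 24 the nominal figure is 8,000 rpm. That instrument ordinarily takes m/s, so verify both number and unit beforehand.
3. A serviceable way to continue is 10 minutes on ice, a pulse spin, and 10 µL of supernatant on each of 5% blood agar and MacConkey agar. Look for your yeast on the blood agar.
4. Keep the plates at 37°C in 5% carbon dioxide for 48–72 hours.
5. Check the stone-free control, and track down any growth there before accepting isolates.
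6. Identify even a lone colony, and examine every colony type, since beating can miss a species in a mixture. Each colony stands for 100 colony-forming units (CFU) per mL of supernatant.
7. Compare with the urine. Finding the same species there supports your isolate, while a different result does not show that it is a contaminant.

If some grinding misses come from counts close to that 100 CFU/mL floor, as is likely, they still leave others to account for. A stone can give nothing after grinding and tens of thousands of CFU/mL after beating. If beating releases organisms that stay trapped after grinding, that would explain such cases, as would unequal fragments if mass accounts for part of the gap. Base your Candida calls on the beaten homogenates.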